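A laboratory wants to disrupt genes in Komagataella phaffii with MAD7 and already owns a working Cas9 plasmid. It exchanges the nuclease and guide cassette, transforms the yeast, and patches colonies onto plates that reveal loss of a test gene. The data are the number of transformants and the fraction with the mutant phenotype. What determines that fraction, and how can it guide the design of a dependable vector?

A colony scores as mutant only if the nuclease is made, enters the nucleus and cuts with its guide, and the cell survives with a disabling repair. Each stage limits everything after it, so a good guide cannot make up for poor nuclear delivery.

Delivery depends on the nuclear localization signal (NLS) and the protein carrying it. Success with Cas9 therefore does not vouch for SV40 on MAD7, where it can be over tenfold worse than the host's Set7 signal. Coding sequence affects protein supply, so the two choices must be judged together. More need not be better: host codon optimization can wipe out editing and reduce colony numbers, although toxicity is only a suspected cause. The procedure follows from this.

1. Build a reading frame with a start codon, human-codon MAD7, one C-terminal Set7 NLS and a stop codon.
2. Compare it with SV40, preferably pairing both signals with several coding sequences. This matters most, and it checks a ranking that rests on one guide, locus and promoter.
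3. Supply the developer's E. coli guide scaffold between ribozymes. Since guides can fail outright, try at least two 21-nucleotide spacers beside protospacer adjacent motifs starting with three thymines.
4. Target GUT1 and score 40–70 random transformants per construct for poor glycerol growth. Record yield too, because a fraction describes only survivors. If SV40 disappoints, replace it before recoding.
5. Measure the winner's disruption frequency, p, at other loci. All n colonies are misses with probability (1−p)^n. Setting this to 0.05 gives n = ln(0.05)/ln(1−p), rounded up, for a 95% chance of a hit.
6. Sequence for frameshifts, since roughly a third of edits may preserve the frame.

Finally, cutting varies by target, so an easy locus cannot guarantee general success. Cas9 remains preferable for routine knockouts where licensing and sites permit.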